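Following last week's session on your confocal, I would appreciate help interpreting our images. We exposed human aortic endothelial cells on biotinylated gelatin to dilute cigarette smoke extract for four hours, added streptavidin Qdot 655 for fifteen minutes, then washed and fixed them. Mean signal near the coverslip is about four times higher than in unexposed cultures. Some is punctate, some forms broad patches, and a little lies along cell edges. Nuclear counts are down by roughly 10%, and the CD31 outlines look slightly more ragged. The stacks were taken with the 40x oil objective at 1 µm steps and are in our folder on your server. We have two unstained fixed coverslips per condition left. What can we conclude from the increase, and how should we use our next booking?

The increase doesn't yet establish leakier junctions. Losing 10% of the cells could explain it by exposing gelatin. Streptavidin dots also appear to cross through some endothelial cells, which smoke might enhance by damaging the glycocalyx. Broad patches may mark detachment or retraction or, under intact cells, this transcellular route. Edge signal suggests junctional leak, and puncta may be internalised or aggregated dots.

For your next booking:

1. Image one unstained coverslip per condition at the original settings, since smoke extract can autofluoresce.
2. Stain the remaining pair for VE-cadherin, actin and nuclei to distinguish junctional gaps from missing cells.
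3. Reimage the originals at 0.3 µm steps and 1 Airy unit. Side views should reveal dots above the gelatin, except in thin cytoplasm.

Beforehand, measure bare areas, junctions and cell bodies separately in your existing stacks. Increased junctional signal within confluent regions would support leak. Confirm across three independent cultures, including a lower dose, biotin-blocked dots and FITC-avidin as the junctional probe.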